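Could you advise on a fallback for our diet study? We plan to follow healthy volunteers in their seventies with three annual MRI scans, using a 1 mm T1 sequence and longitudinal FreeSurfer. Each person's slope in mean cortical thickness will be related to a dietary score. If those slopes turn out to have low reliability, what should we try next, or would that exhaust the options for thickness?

Your last question treats the broadest summary as the ceiling for everything inside it. But a summary mainly keeps what its parts have in common. Shared signal and shared error survive, while unshared signal and unshared error fade, so it can end up behind some of its own parts.

In your scans, widespread thinning survives, as would any cortex-wide effect of head motion. Local differences in thinning fade together with local boundary errors. Giving up after the mean could therefore cost you regions that distinguish people better.

As it turns out, in healthy adults the signal and error variances shrink about equally, and mean thickness sits near or a little above the median region. Don't just borrow a published list of the best regions, though, as such lists agree poorly.

For each measure, estimate S, the variance of slopes in percent per year, from comparable adults with at least four scans over more than four years, after removing nonlinear age trends, sex and scanner effects. Estimate E by halving the variance of percentage differences between scans days to weeks apart. Shortlist regions whose S/E stays high across several source cohorts. Then use S/(S + E/T) to plan an extension. T, the summed squared deviations of scan times from their mean, rises from 2 to 10 with two more annual visits.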